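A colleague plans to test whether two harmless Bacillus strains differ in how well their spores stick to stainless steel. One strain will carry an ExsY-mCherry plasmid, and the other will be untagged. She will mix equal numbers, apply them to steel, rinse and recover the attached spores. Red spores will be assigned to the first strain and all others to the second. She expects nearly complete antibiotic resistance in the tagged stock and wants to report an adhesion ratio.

The ratio depends on every tagged-strain spore being recognizable, and resistance does not establish that. Plasmid-borne exosporium fusions often leave a substantial share of spores dark even when nearly all keep the marker. Here each dark spore would be subtracted from its own strain and credited to the competitor. If, for illustration, only half glowed, a true one-to-one mixture would read as one to three.

She should integrate a single copy of the fusion at the amylase locus, under its native promoter and ribosome binding site. The signal will be weaker, but most spores will carry it.

She should then select a few hundred spores of the pure tagged stock in brightfield and score them against untagged spores. This gives the labeled fraction p among n spores, with standard error sqrt(p(1 − p)/n). For a red fraction f in the mixture, the tagged strain's share is f/p, assuming its labeled and dark spores adhere alike. The strain ratio is then f/(p − f).

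I recommend running the assay with the integrated strain and comparing corrected ratios before and after rinsing across independent preparations.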